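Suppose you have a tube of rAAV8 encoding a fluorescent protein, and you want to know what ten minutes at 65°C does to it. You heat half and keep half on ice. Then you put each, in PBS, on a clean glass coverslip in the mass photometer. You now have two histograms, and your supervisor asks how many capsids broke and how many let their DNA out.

Most people would total everything under 2 MDa, subtract a control and call the remainder fragments, but intact capsids can supply most of those counts. They seem to do it by touching the glass and leaving again. Your buffer has no capsids, so it misses the effect. Your cold sample has too much of it, because heated capsids stick. The damaged half may actually look cleaner! A VP3-only capsid would keep bouncing off and look worse beside it.

So display the negative masses, which record departures. Take matching capsid windows on either side of zero and work out departures over all events in them. Expect something approaching half when cold and near zero after heating. Do both low-mass spreads, positive and negative, shrink along with it? Then suspect background. This explanation is an inference, so look for slower species by sedimentation velocity before you say "fragments."

As for DNA, add nuclease and see whether any genome-sized peak vanishes. And remember that losing full capsids raises the empty percentage too. To show ejection, start without empties or spike in a counting standard.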